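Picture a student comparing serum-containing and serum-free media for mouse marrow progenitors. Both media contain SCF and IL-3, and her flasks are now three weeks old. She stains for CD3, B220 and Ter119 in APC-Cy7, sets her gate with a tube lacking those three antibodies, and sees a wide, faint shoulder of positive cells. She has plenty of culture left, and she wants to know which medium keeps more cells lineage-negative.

She should redraw the gate using a matched isotype tube for each medium. That tube holds her entire panel, except that each lineage antibody is replaced by an irrelevant one of identical isotype, fluorochrome and concentration. The boundary goes above the faint population there, with the 99.5th percentile as a reasonable but unvalidated starting point.

Why go to this trouble? Three weeks of IL-3 favors mast cells, and antibodies cling to them regardless of target. Her original control omitted those antibodies, so it could never display that background. The shoulder may contain no lymphoid or erythroid cells at all, and the medium that grows more mast cells could unfairly look worse.

When she restains, she should pretreat every tube with heparin and Fc block, apart from one extra isotype tube that gets no heparin. She should also add FcεRIα in a separate channel. The evidence for this remedy is only qualitative, so she must look for herself. The shoulder should be mostly FcεRIα-positive and shrink with heparin, while real positives in fresh marrow still clear her gate.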